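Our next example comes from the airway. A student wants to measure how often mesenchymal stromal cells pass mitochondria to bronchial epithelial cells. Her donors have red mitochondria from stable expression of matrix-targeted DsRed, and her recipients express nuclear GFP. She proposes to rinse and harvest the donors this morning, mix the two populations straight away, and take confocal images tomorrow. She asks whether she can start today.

Ask first where the color comes from. When donors are stained with MitoTracker, they continue to release dye after rinsing, and that dye can light up a neighbor's mitochondria without any organelle moving. Such donors need about a day in dye-free medium before they meet recipients.

Her donors, though, make a fluorescent protein and import it into their mitochondria. She has added no dye, and the protein does not diffuse across membranes into neighboring cells. A day's wait would have nothing to clear. She can start this morning, just as she proposed.

Here is how the work goes. First, she checks that the donors look healthy and that their red signal is bright and mitochondrial. Second, she removes the medium, rinses with PBS, trypsinizes, neutralizes and centrifuges. Third, she resuspends and counts the cells, then adds them to the recipients, with equal numbers as a sensible starting point. She also plates each population alone. Recipients alone tell her the autofluorescence in the red channel, while donors alone reveal any signal spilling into the green.

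Tomorrow, at her chosen time, she collects confocal stacks from all the wells with identical settings. She sets her threshold using the recipients grown alone, then scores cells with green nuclei that contain discrete red mitochondria. She needs the full stack and a view of the cell outline, because a thin donor process lying over a recipient can appear to be inside it in a flat projection. Time-lapse imaging of red organelles moving within a recipient adds further support.

Finally, she divides the number of positive recipients by the number examined and multiplies by one hundred. She repeats the experiment with independent cultures, holding the ratio and co-culture time steady, and reports that percentage as her measure of transfer.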